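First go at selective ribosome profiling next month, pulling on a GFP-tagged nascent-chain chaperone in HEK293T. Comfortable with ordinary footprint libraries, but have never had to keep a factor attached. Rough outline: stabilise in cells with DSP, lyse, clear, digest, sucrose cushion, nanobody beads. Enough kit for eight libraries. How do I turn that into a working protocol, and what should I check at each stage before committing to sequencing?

I'd spend the eight libraries on paired total and selected footprints from three biological replicates, plus one pair from a GFP-only line. Optimise first by western and RNA gel, starting with two to four 15 cm dishes per sample at 70 to 80% confluence.

Rinse quickly in PBS with 10 mM magnesium chloride and 100 µg/mL cycloheximide. Pilot 0, 3, 10, 30, 100, 300 and 1,000 µM fresh DSP in that buffer for five to ten minutes at room temperature, then quench with 50 mM Tris. Include the low doses because the usual 0.5 to 1 mM may tie ribosome-associated baits into networks that are lost in the clearing spin. Your chaperone may still need the upper end with such a short incubation.

Lyse cold in 50 mM HEPES pH 7.4, 150 mM KCl, 10 mM magnesium chloride and 0.5% NP-40, with cycloheximide, DNase and EDTA-free protease inhibitors. Leave out your usual DTT, which cleaves DSP, and check enzyme and RNase inhibitor stocks for it. Clear at 10,000 g for five minutes, and blot equal cell equivalents of supernatant and pellet under reducing conditions for GFP and a ribosomal protein. Choose the lowest dose that retains chaperone on ribosomes without losing polysomes to the pellet.

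Retitrate RNase I on crosslinked lysate, aiming for mostly intact monosomes on a gradient, and stop with SUPERase-In. Pellet through 1 M sucrose, for example for an hour at 100,000 rpm in a TLA-100.3, to remove free chaperone that would compete for beads. Resuspend gently and save 10% as the total.

Bind the rest to about 25 µL of nanobody beads for an hour at 4 °C and wash four times, changing tubes for the last. Treat both total and selected samples with DTT and proteinase K in SDS before RNA extraction. Select roughly 26 to 34 nt fragments, and use UMIs if your kit allows.

Before making libraries, look for chaperone in the cushion pellet, and ribosomal protein and footprint-sized RNA on the beads well above the GFP-only control. Puromycin pretreatment without cycloheximide should reduce that recovery, supporting nascent-chain dependence. If yield is low but clean, add dishes rather than PCR cycles. If every effective dose in cells costs too many polysomes, lyse directly into DSP-containing buffer instead.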